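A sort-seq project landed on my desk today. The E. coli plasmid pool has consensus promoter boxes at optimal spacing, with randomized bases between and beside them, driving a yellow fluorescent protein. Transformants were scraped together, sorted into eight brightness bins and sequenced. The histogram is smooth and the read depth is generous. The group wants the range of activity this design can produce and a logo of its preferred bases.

The sorter only saw cells that grew after transformation. With a design this near optimal, most variants could have disappeared earlier and still left a smooth histogram. The upper edge would then reflect what cells tolerate, and my logo could advertise bases that reduce transcription. Deeper sequencing cannot restore absent variants.

My priority is therefore to repeat the cloning with two companions, one with a poor spacer length and one carrying the randomized region without promoter boxes. I will replicate the assemblies, match DNA input and competent cells, and plate a measured fraction before pooling. Library colony yield divided by control yield estimates survival. A gap larger than the variation between replicates points to selection.

Next I need unsorted sequences, at least several dozen clones from each library. I will compare motif frequencies with the promoterless pool, which captures synthesis bias, and with chance, which is 1/4^k for k specified bases at a fixed position. Contrasting top and bottom bins would hide anything enriched in all eight.

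I will also rebuild with a weaker ribosome binding site, recloning our best promoter as a reference. If variants now beat that reference, protein burden was limiting. If none does, the ceiling may still be false, since transcription or the RNA could be the problem.

For each enriched motif, I will fix those bases, randomize the rest and see whether output shifts downward relative to the fully random library.

Should yield and composition match the controls, I can analyze the bins normally. Otherwise I could try repression until sorting, a single-copy construct or an unrelated reporter. None is a proven cure, and the evidence for the loss itself comes from one cloning system, so I will accept a remedy only when yield and composition approach the controls. Meanwhile, our top value is the strongest recoverable in this construct, a lower bound on the true maximum.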